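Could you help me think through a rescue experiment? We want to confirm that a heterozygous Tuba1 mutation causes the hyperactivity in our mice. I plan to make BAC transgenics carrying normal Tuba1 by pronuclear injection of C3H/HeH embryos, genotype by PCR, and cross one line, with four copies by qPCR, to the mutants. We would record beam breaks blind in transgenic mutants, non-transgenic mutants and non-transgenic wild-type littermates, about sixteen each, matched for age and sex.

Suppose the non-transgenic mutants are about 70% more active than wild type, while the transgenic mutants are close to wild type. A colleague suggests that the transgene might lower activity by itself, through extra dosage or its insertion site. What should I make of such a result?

I start by asking what the transgene would have to do to fake this result. To bring mice at 170% of normal activity back to about 100%, it would need to cut activity by roughly 40% through an unrelated route, and happen to stop near the wild-type level.

Could extra dosage do that? Four copies needn't mean a large excess of protein, since a BAC generally retains native regulation, cells adjust tubulin synthesis to supply, and α-tubulin needs a β partner. Could the insertion site? One line cannot formally exclude it, but the insertion will be hemizygous in these offspring, and few such insertions would depress activity that much in otherwise healthy mice. Either explanation needs a large effect and a coincidence, whereas restoring functional tubulin predicts both the direction and the endpoint. Your cross will also produce transgenic wild-type littermates, so testing them would answer your colleague cheaply, though I would expect roughly normal activity.

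I would read the result as a real rescue and strong evidence that the Tuba1 mutation causes the hyperactivity. It fits a shortage of functional α-tubulin, although extra normal protein could also dilute an interfering mutant, so I would claim causation without claiming to have proved haploinsufficiency.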